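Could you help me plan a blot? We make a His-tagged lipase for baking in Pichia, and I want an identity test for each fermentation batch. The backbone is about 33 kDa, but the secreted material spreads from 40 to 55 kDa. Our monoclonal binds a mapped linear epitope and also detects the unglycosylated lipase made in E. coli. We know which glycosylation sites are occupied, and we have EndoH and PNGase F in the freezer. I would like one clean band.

Most people would reach for PNGase F, reasoning that the bacterial protein proves the antibody works without sugars. However, that protein retains its asparagines, whereas PNGase F replaces the glycosylated ones with charged aspartates. Your antibody could miss a perfectly good batch.

Begin by comparing your occupied sites with the epitope's full span and immediate neighbors. If one lies among the contacts, allow for an empty PNGase F lane, even if mapping called that residue unimportant.

In that case, try EndoH for the routine test. Pichia glycans are generally high-mannose, so it should bring the lipase close to backbone size while preserving the asparagine.

Validate with one batch, run untreated and with each enzyme. Stain one gel for total protein, and probe duplicate blots with your monoclonal and anti-His. Load each enzyme alone too, since PNGase F migrates near your backbone. A stained, His-positive product that the monoclonal misses indicates lost binding.

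This risk has little direct documentation, so let those controls decide which digest goes into your procedure.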